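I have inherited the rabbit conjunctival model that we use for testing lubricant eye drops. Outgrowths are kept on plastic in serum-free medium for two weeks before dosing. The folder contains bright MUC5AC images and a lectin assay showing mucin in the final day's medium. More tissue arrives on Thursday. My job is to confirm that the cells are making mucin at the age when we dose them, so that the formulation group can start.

Goblet cells warehouse mucin, so they can stain and release it even when its transcript has disappeared. Nothing in this folder tells me when the mucin was made. I need a time course anchored to uncultured cells.

On Thursday I will freeze RNA and protein from each rabbit's freshly isolated epithelium. That sample matters most, because much of the decline could be over within a week. I will collect matching outgrowths, minus explants, at one and two weeks.

For MUC5AC qPCR, I will subtract the mean Cq of several stable references to get ΔCq. With near-perfect efficiency, the fraction remaining is 2^−(cultured ΔCq − fresh ΔCq). I also need reduced blots for the smear from about 500 kDa upward, plus lectin readings of lysate and equally timed medium, each divided by cell protein.

I will approve the model only if transcript and large protein stay clearly measurable and all four readouts hold through week two. The evidence behind this is slim and human, so I must validate rabbit reagents and set tolerances from replicate wells.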